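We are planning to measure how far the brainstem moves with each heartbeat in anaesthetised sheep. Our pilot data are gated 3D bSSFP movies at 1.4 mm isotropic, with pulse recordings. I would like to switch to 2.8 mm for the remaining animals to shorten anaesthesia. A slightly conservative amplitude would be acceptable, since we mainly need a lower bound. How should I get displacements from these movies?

Stay at 1.4 mm, because 2.8 mm will not give you a dependable lower bound. The suitable analysis, phase-based optical flow, can report more motion once voxels exceed roughly 1.8 mm, even when matrix and physical smoothing agree. It divides temporal phase change by spatial phase gradient, so blur need not reduce the answer. Brightness changes where brainstem and fluid share a voxel may even add to it.

Pad the images to one matrix and apply a six-orientation complex steerable pyramid, obtaining amplitude A and phase φ. Repeat the cycle five times and keep cardiac harmonics one to four of the phase change Δφ. Minimise Σ W·A²(∇φ·u − Δφ)² across orientations and the two finest levels to find displacement u, then convert to millimetres. Start the Gaussian window W at σ = 6 mm, tune it on the pilot, and fix it. Mask motion above 1.5 voxels.

The resolution limit rests on qualitative evidence and may differ in sheep. To check, scan one animal twice at each size and see whether changing size matters more than repeating the scan.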